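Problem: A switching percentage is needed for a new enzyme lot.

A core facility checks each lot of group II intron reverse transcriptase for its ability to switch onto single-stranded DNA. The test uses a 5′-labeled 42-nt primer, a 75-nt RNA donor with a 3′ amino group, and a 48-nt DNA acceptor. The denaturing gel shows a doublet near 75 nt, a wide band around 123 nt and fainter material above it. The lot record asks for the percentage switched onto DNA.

Cause of difficulty: The 123-nt band has the expected size, but may contain cDNA with no acceptor in it. The enzyme can move onto another donor at an internal site or at the amino-blocked end. Free primer also appears able to start directly at template ends, which here could yield about 117 nt. The essential remedy is to sequence the bands and credit only the acceptor share.

Procedure:

1. Run the full reaction alongside one lacking acceptor and one with primer and acceptor but no donor. Examine the no-acceptor lane at both 123 and 150 nt. Confirm annealing on a native gel.
2. Integrate the 75-nt doublet, including the upper band from non-templated addition, as U. Leave out primer and unfinished copies.
3. Split everything longer into size regions and record each intensity, I. Each molecule has one label, so do not divide by length.
4. Excise and sequence every region, with amplification that does not depend on acceptor sequence. Around 100 independent reads per region give fractions good to roughly ten percentage points.
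5. Record c, the fraction of reads that begin with a properly primed, completed donor copy. Record a, the fraction of all reads in which that copy continues into acceptor. Tolerate a few added junction nucleotides, usually A. Count each molecule once, and note whether acceptor following a second donor qualifies.
6. Enter 100 × Σ(I × a) / [U + Σ(I × c)] in the record.

Verification: The inferred donor-derived signal should resemble the no-acceptor lane, though competition for enzyme can prevent an exact match. If both checks show negligible side products, intensities alone suffice under those conditions. If sequencing is unavailable, record the longer-product fraction as an upper bound and mark any control-subtracted value as approximate.

Limits: Mixed bands are documented for one enzyme with primer in slight excess, so the error in your assay is unknown until checked. The formula is unvalidated, and amplification or cloning may distort the fractions.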